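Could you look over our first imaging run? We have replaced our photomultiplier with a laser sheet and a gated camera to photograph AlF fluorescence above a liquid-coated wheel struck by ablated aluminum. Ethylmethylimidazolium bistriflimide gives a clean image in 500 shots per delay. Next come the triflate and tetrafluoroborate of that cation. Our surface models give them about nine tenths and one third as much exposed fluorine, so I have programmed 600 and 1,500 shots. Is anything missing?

Move most of your shots to the triflate. The anion strongly affects how much AlF leaves the wheel, whichever detector watches it, and your models omit that chemistry. Triflate's CF₃ groups look available, but you should plan on only 0.07–0.10 of the bistriflimide signal. For tetrafluoroborate, plan on 0.9–1.3 despite its sparse surface fluorine.

Begin with a pilot, since those ranges come from a single instrument. Use high fluence, bin the pixels heavily, and interleave each liquid with bistriflimide at the same settings. Sum the background-subtracted images over delay, leaving out late frames containing AlF returning from the walls. Divide by the reference sum to get r.

Then program 500/r shots if signal shot noise limits the images, or 500/r² if stray light and camera background do. At r = 0.07, that means about 7,000 or 100,000 shots per delay. Tetrafluoroborate will probably need only 600 or so at most.

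If either falls well below its range, repeat with another supplier's liquid, checked by proton and fluorine NMR.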